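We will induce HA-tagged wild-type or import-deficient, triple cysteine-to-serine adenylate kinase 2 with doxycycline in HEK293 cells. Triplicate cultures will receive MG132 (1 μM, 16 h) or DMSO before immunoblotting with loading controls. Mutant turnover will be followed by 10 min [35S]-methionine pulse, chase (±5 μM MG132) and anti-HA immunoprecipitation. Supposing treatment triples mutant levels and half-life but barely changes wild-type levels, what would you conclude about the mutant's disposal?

My first question is what MG132 changes besides degradation. Sixteen hours of treatment could increase expression from the inducible promoter, and using wild type to cancel that effect assumes both constructs respond alike. With the same expression system they probably do, and the pulse-chase independently follows protein that has already been made. A tripled half-life is enough to explain roughly tripled abundance without extra synthesis.

I also wonder about other proteases, since MG132 can inhibit calpains and lysosomal cathepsins. Wild type would not control for this, because it is sheltered in the mitochondrial intermembrane space while the mutant remains cytosolic. But those enzymes would have to handle most of the mutant's turnover to change my interpretation. That seems unlikely for a soluble cytosolic protein unable to form its normal disulfide, particularly when accumulation occurs at just 1 μM, a dose that substantially inhibits proteasomes. Epoxomicin would be a straightforward confirmation.

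I would conclude that the import-deficient mutant is disposed of largely by the proteasome, while imported wild-type AK2 is mostly protected. Tripling the half-life means that roughly two-thirds of its removal rate is MG132-sensitive under the chase conditions. The remainder could reflect incomplete inhibition or another route, and these data do not establish whether ubiquitination is required.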